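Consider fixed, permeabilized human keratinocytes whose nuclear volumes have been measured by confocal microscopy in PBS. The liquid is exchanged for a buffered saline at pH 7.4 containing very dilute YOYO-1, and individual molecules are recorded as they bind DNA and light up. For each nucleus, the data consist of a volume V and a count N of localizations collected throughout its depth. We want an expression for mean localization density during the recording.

Each detected binding event contributes a position inside the nucleus as it exists at that moment. Mean density is therefore N divided by the volume during recording. Write that volume as f × V, where f is the fraction of the PBS volume retained after the exchange. This gives density = N/(f × V), and only f remains to be chosen.

An abrupt move to about pH 3.6 makes fixed nuclei contract, with f near 0.6 as a rough estimate from limited evidence. Density would then be about 1.7 times N/V, and acidifying over hours with glucose oxidase would be the better preparation. That contraction follows rapid acidification, and the presence of YOYO-1 is no reason to assume it.

Here both solutions are near-neutral saline, and the flashes come from dilute dye binding. We therefore take f = 1, which gives the usual result, density = N/V. Using 0.6 would inflate the answer by about two thirds. Report localizations per cubic micrometer, keeping dye concentration and acquisition settings equal across nuclei, because counts depend on both.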